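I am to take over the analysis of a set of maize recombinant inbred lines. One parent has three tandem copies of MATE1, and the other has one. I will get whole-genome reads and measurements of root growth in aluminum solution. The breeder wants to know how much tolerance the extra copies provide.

My instinct is to group lines by the nearest SNP, but that measures the effect of ancestry, and the breeder is asking about dosage. Those come apart at plasmepsin II/III in Plasmodium falciparum, where offspring often have the amplified parent's markers with fewer copies. That doesn't establish the same behavior in maize. Still, I will have reads, so counting costs very little.

For every line with root data, I need depth across one reference repeat unit divided by depth in single-copy flanks. Maize is full of repeats, so I must choose uniquely mapping flanks. I'll plot the counts by haplotype.

I also need to allow for the strongest tolerance locus elsewhere in the genome. I'll tabulate copies against its genotypes to spot thin groups, then estimate root growth per copy, with a confidence interval, within each genotype.

If the plot shows three copies throughout one haplotype and one throughout the other, I'll tell the breeder that the SNP represents dosage perfectly well. If counts vary within a haplotype, I'll supply each line's measured count with the slopes.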